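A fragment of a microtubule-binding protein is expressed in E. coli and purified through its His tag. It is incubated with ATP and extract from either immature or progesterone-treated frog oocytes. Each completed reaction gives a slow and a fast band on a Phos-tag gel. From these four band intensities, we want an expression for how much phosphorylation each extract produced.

No lane shows the bacterial product before the reaction. That matters because the host can phosphorylate a protein even if it has no kinase domain.

Define f = slow/(slow + fast), and let b be its starting value. Suppose a fraction p of the initially fast molecules ends up slow, and a fraction q of the initially slow molecules ends up fast. Then:

f(end) = b + (1 − b)p − bq.

The extract's net contribution is the last two terms together, which equal f(end) − b. The endpoint therefore overstates it by exactly b, and endpoints alone cannot reveal b. Too little is known to assume a typical value, so measure it in a complete reaction stopped at time zero.

The factor (1 − b) shows that subtraction cannot restore substrate already occupied. If the stock has a phosphatase-sensitive slow band, lower b with untagged alkaline phosphatase, unless the kinase requires priming. Carryover would raise q, so repurify on Ni-NTA. Removal may be incomplete, so measure b again. Finally, compare f(end) − f(zero) between the extracts, using one substrate batch and one gel.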